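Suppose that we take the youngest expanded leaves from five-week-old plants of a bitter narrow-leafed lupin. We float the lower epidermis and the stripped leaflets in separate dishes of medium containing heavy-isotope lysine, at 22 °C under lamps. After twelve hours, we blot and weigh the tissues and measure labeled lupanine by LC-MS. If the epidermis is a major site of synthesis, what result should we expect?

Each tissue here must do its work after removal from the organ. Separation stops exchange between neighbors, but it also wounds cells and changes their surroundings. If one part tolerates this badly, a comparison of production becomes partly a comparison of tolerance.

Which part suffers has to be learned by observation. In this lupin, peels lose nearly all their alkaloids within about six hours in medium, and whether death, metabolism or export is responsible is unknown. We should therefore expect little labeled lupanine in the epidermis, and might wrongly dismiss a major producer.

The solution is to label first and dissect afterward. Feed 5 mM ¹³C₆,¹⁵N₂-L-lysine through the petioles of whole detached leaves. Peel at least three at each of 0, 6, 10, 18 and 24 hours, freezing peel and remainder immediately. A source should tend to lead in both the amount and the percentage of labeled lupanine. Because transport remains possible, measure labeled lysine to check for unequal delivery, and confirm the site by quantitative PCR for lysine decarboxylase in freshly separated tissues.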